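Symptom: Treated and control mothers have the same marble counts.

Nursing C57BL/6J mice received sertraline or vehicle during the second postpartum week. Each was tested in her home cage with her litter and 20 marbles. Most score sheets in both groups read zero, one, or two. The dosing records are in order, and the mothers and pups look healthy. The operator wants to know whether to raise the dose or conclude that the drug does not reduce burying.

Likely cause: Dams with their pups bury about one marble in 20 even without treatment, so these counts cannot reveal a decrease. A higher dose will not help, and neither will a new cage if the pups come along.

Remedy: Repeat the test with the litter removed.

1. Standardize postpartum day and litter size, for example day 10 and six pups.
2. Put the dam alone on 5 cm of sawdust. Keep the pups warm in a different room so that their ultrasonic calls cannot reach her.
3. Wait 30 minutes, set out 20 marbles, and after 20 minutes count those at least two-thirds covered. Separate every dam for the same length of time.
4. Pilot this in untreated dams, alongside dams with pups. The gap between the means is roughly the largest decrease you can expect to measure.
5. For 80% power, allow about 16 × (SD / expected difference)² dams per group.
6. Select doses in lactating animals. Repeated low-dose citalopram, another drug of this class, can bring separated dams close to the pups-present level while leaving nulliparous females unchanged.
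7. Check for sedation with rotarod and activity measurements against vehicle dams. Mothers move less than nulliparous females and may lack the nighttime activity peak.
8. If you intend to claim that reproductive state alters the response, add nulliparous groups and test the state-by-drug interaction. Dams whose litters were removed at birth control for pregnancy but cannot separate lactation from pup contact.

Verification: Vehicle dams should now score well above zero to two. Describe the outcome as burying during pup separation, which may differ from baseline anxiety. If the litter must stay, use a different primary outcome.

Limits: The evidence is narrow, covering healthy C57BL/6J dams near peak lactation, so rely on your pilot for local values.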